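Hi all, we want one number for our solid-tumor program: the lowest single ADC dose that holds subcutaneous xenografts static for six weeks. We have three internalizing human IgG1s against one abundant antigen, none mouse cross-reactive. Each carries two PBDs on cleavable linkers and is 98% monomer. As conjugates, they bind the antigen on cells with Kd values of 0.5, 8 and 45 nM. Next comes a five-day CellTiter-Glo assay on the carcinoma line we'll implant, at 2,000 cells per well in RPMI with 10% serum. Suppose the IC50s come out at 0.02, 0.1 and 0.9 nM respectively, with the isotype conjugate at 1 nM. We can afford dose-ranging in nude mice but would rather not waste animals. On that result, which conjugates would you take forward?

The tempting choice is to advance the 0.5 nM binder, keep the 8 nM as a backup and drop the 45 nM as no better than isotype. Payload loading and aggregation cannot have distorted that ranking, since both are matched, and without mouse cross-reactivity there is no normal-tissue antigen sink to reorder it.

Does matching the isotype mean that the weakest binder fails to deliver? Simple equilibrium binding puts receptor occupancy at the three IC50s at about 4%, 1% and 2%. That is consistent with all three killing at similarly low occupancy, with the weakest needing a concentration at which nonspecific uptake or released payload also kills over five days. The assay cannot demonstrate its targeting, but does not exclude it.

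What matters more is whether the plate rewards the same property as the tumor. Two thousand cells are all directly exposed to the medium, whereas a tumor receives a limited supply through its vessels. Assuming a million antigens per cell and 200 million cells per mL, tumor antigen is about 330 nM, enough to capture and retain even a 45 nM binder, which the isotype cannot exploit. PBD conjugates are also typically dosed well below saturation of an abundant antigen. A tight, internalizing binder therefore risks being spent on overkilling perivascular cells, while a weaker one can dissociate and travel farther. Six-week stasis depends on reaching those distant cells.

Bystander diffusion of cleaved PBD could soften that penalty, though it cannot be assumed to erase it, and the weakest binder could lose some advantage through washout. The IC50s therefore cannot safely eliminate any candidate. Confidence in that is high, while a win for either weaker binder is plausible but unproven.

Take all three forward, including the 45 nM conjugate. To spare animals, begin with small groups at a shared low dose alongside the isotype, and reserve full dose-ranging for whichever controls tumors best.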